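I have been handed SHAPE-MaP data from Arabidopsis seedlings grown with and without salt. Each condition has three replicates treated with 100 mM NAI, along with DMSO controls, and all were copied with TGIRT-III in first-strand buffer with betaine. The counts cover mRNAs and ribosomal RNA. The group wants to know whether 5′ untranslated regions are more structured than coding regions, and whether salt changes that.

These regions differ in composition, so I first need to know how each base responds. My instinct from other SHAPE work says adenine will be loudest. With this reagent and enzyme, I should provisionally expect it to be quietest, which could make an adenine-rich leader look folded when it is open.

That expectation rests on one protocol and gives me no correction factor. I will require 1,000 reads in both treated and control libraries, plot cumulative distributions of the raw rates by base and condition, and calculate treated minus control. Adenine's mean increase divided by that of the rest gives me the gap for each replicate.

Next I will inspect exposed, unpaired ribosomal adenines, where pairing cannot explain a low value. If they still stand apart from paired adenines, I will try normalizing by base and retain that only if agreement with the ribosomal structure improves. If they do not, adenines get no folding constraints.

Finally, I will compare 50-nucleotide windows in each condition, with and without adenines, since averaging preserves composition bias. I will report leaders as more structured only if the difference survives.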